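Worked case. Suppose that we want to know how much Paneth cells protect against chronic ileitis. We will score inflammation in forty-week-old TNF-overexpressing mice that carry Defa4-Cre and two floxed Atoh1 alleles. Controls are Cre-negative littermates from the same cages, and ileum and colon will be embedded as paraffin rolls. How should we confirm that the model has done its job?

The customary worry is that the groups acquire different microbes from their surroundings, but these animals share mothers and cages.

Less obvious is that a single gene's expression defines which cells are altered, and is trusted to do so far into adult life. Such definitions are only as exclusive as the conditions in which someone examined them. Elsewhere they may gather in other populations, whose properties get the wrong owner. In some bone marrow cultures, the standard markers for dendritic cells also collect precursors, whose appetite for antigen is then mistaken for that of dendritic cells.

Our defining gene is Defa4. A lysozyme stain would show that Paneth cells are gone, but would miss any other casualties. Damage from losing mucus or gut hormones would be counted as lost Paneth protection.

In this cross, cell specificity does fade with age, although regional specificity holds. Limited observations indicate that at forty weeks the ileum will be mostly enterocytes, while the colon keeps its secretory cells. Therefore stain the experimental animals for lysozyme, MUC2 and chromogranin A, with their own colon as a positive control for the last two. Assess tuft cells separately with DCLK1, since ileal ones can develop without Atoh1. Count per crypt-villus unit against littermates. If several lineages are depleted, report small intestinal secretory cell loss, and reserve Paneth-specific claims for validated mice aged 6–10 weeks.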